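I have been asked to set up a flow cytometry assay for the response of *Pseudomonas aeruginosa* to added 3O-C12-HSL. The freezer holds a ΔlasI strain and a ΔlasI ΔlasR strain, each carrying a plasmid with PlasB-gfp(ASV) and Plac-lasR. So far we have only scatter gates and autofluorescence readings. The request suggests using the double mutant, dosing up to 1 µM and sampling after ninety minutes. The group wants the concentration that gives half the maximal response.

The double mutant would depend entirely on Plac-lasR, which can supply no detectable receptor activity in this species. I could spend the whole booking counting dark cells. I will use ΔlasI, with its chromosomal lasR, and first give both strains solvent or 1 µM signal for about six hours. The double mutant qualifies only if it responds.

Ninety minutes also looks short. GFP(ASV) can have a half-life of around six hours here, so brightness builds for hours and clears more slowly still. Weak doses switch cells on later, so early sampling understates sensitivity. I will start with uninduced exponential cultures and sample hourly for at least six hours.

Since 1 µM may not saturate, my pilot will include solvent and log-spaced doses from 1 nM to at least 10 µM. Once I see a plateau, I will add doses around the midpoint, recording intensity, fraction ON and growth.

The receptor and timing evidence is narrow and labs disagree, so these checks will decide what holds for our strains.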